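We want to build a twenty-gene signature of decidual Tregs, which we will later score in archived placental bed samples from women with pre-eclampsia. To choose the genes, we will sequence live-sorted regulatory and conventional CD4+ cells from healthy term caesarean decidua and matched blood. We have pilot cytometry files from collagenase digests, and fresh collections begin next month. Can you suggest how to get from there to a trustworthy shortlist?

The usual route is to compare CD25-high CD127-low cells with CD25-negative CD127-positive PD-1-negative cells and take the top genes. In decidua, that drops Tregs expressing CD127 and sets the remainder against mostly resting cells. Activation genes shared by both lineages can then head the list, so your signature might simply report T cell activation.

1. Stain for viability, CD3, CD4, CD25, CD26 and CD127. Record PD-1 and TIGIT if you wish.
2. Display CD25 against CD26 for live decidual CD4+ T cells. Mark CD25-high CD26-low cells as Tregs, with no CD127 requirement.
3. Mark CD25-low/intermediate cells as conventional, leaving a strip of unsorted events below the Tregs. Exclude nothing by PD-1, TIGIT or CD127. This matters most for your shortlist. PD-1-high FOXP3-negative cells, although sometimes called regulatory, are probably conventional effectors and belong in the comparator.
4. In blood, use CD25-high CD127-low for Tregs and CD25-low CD127-positive for conventional cells.
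5. Before sequencing, surface-stain identically digested spare cells from several donors, then fix and stain for FOXP3 and Helios. Overlay the double-positive cells on the CD25/CD26 and CD25/CD127 plots.
6. For each candidate gate, count the double-positive cells it contains. Purity is that count over all cells in the gate, and recovery is that count over all double-positive CD4+ cells. Set boundaries using both.
7. Sort, and repeat the intracellular stain on a portion of each fraction. Plan for roughly a fifth of the Treg fraction not being double-positive.
8. Rank genes by within-donor differences, allowing for contaminating transcripts, and drop candidates that are also abundant in the broad conventional fraction.

Treat steps 5 and 6 as a real test, because the supporting evidence is small and other groups report mixed results. Suppression by these sorted cells remains untested, so describe your signature as marking a Treg-enriched population, and revalidate it in pre-eclamptic tissue.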